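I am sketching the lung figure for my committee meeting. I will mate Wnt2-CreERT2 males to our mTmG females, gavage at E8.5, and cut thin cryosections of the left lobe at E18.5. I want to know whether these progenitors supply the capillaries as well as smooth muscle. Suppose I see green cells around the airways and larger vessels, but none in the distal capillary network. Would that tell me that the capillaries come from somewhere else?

Before I exclude that fate, I need to compare reporters, and until then my legend has to say "not detected". With this driver and induction day, R26R-EYFP typically labels upwards of ten times as many lung cells as mTmG, probably because mTmG is harder to recombine. EYFP shows that the lineage does include capillary endothelium. The mTmG allele labels distal endothelium too, but sparsely enough that I could miss it.

I can start without new mice. I will reserve a lobe, cut 150 μm slices, stain for endomucin, and search the distal tissue by confocal microscopy. That preparation reveals labeled endothelium with either reporter. If I find convincing double-positive cells, I have my answer, because positive mTmG findings in this lineage hold up with EYFP.

If the network still looks blank, the reporter is a likely culprit, though my sampling, imaging or induction could also be at fault. Running the two alleles side by side will settle whether it is the reporter. I will cross the driver to EYFP/mTmG mice, so that each embryo inherits one or the other, pulse two or three litters, and leave another uninduced to check for leak. I will count total labeled cells by flow cytometry with separate GFP and YFP filters, and count labeled capillary cells with matched imaging.

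Similar counts would tell me that the choice matters little. Fewer cells in the same cell types would mean that the weaker reporter underlabels. Capillary label with just one reporter would mean that the other misses it, as long as the uninduced embryos are blank. Nothing with either would strengthen an exclusion without proving it.

So blank cryosections would not justify drawing a separate capillary origin. I will order the endomucin antibody now, and use EYFP for any future estimate of how large this lineage is.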